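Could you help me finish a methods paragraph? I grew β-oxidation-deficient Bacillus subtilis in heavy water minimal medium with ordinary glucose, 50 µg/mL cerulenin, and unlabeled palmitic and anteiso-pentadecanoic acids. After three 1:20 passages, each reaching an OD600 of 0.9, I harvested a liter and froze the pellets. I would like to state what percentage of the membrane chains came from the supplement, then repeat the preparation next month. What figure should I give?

Most people would divide by twenty three times and claim about 99.99%, but that is a best case that ignores anything the cells made after the inhibitor went in. Please do not report it as purity.

Instead, convert a frozen pellet's fatty acids to methyl esters and run GC/MS. Look for anteiso-17:0 and iso-branched species. In your medium, cell-made chains are partly deuterated, so they elute earlier as broader peaks, and their spectra distinguish even native palmitate from your supplement. Report the measured proportions. Without that analysis, state that the cells had three passages and may retain native fatty acids in unknown amounts.

Next month, budget five to eight passages for the cells to adapt and clear their own chains. This estimate has little evidence behind it and says nothing about your residue at passage three. Analyze every passage, continue until native chains are acceptably low, and confirm the result at harvest. Include a cerulenin culture without fatty acids each time. If it grows, or the native peaks stop shrinking, titrate fresh inhibitor.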